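Can waiting for a stronger signal cost you the result? In fly larvae, blocking the trafficking protein dynamin stops fat leaving the gut, and droplets pile up within hours. A day later they have dwindled, possibly because uptake fails too, so a patient experimenter misses the blockage.

Immunologists detect interferon by stopping its secretion and staining what stays inside cells. Sooty mangabey cells respond to inactivated virus only briefly, so a late block can make them look unresponsive. In both cases, the system keeps changing until the evidence has gone.

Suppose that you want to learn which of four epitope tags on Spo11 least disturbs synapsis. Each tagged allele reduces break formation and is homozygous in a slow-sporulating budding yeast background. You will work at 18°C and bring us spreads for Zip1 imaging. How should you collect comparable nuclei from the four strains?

Whatever you choose will set how long the cells have to change before you look. Deleting NDT80 to accumulate pachytene nuclei corresponds to the late harvest or the late block, although what disappears here is a deficit. Prolonged arrest can carry severe hypomorphs from rare partial synapsis to some complex in almost every nucleus, probably through continued breakage. Other alleles gain little, so you could adopt a damaging tag as the best one.

An earlier hour alone won't suffice, because these cultures are asynchronous and you must also recognise the stage. Keep NDT80 intact, pilot each strain around 30 hours, and harvest when Red1-positive nuclei and synapsis peak. Stain for Red1 and Zip1, score at least 100 Red1-positive nuclei, and compare the fractions with two or more Zip1 lines.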